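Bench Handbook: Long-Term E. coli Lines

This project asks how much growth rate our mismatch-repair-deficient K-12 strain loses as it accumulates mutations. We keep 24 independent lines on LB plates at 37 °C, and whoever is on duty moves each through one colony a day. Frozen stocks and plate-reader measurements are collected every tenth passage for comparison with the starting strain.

Suspend the complete colony at every passage, and inoculate from that mixture. Habitually stabbing the center selects slower, more stress-resistant lines than touching the edge does, and either habit distorts the loss we are measuring.

1. Dot the plate before inoculating, and use the isolated colony closest to the dot. This keeps appearance out of the choice.
2. At 24 hours, collect that colony out to its rim, avoiding its neighbors. This step matters most, since any region left behind is selected against.
3. Vortex in 1 mL of sterile phosphate-buffered saline until the clumps are gone, so that all living cells have equal odds of becoming founders.
4. Spread immediately at a dilution established in a pilot, so that tomorrow's colonies are well separated.
5. On freezing days, plate dilutions to find the viable cells per colony, N. Report rates per generation, counting about log₂N per passage, because passages can differ in their number of doublings.

Do not describe these lines as free of selection. Growth within colonies still enriches beneficial mutations, and estimates of that excess depend on the model.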